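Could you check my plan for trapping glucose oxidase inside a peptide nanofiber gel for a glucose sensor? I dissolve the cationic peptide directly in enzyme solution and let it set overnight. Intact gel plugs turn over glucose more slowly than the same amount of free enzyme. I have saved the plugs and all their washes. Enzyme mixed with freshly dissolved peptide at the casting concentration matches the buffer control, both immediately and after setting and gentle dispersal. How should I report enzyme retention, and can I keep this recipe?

Reporting the intact plug's rate as enzyme retention would probably understate how much working enzyme you have. Glucose and oxygen must diffuse into the gel, so enzyme near the center may contribute little.

Forming a scaffold around an enzyme causes trouble when unassembled peptide inhibits it. That calls for growing and isolating the fibers before loading them. Your enzyme, however, keeps its activity in fresh peptide at the working concentration and throughout setting. Keep your recipe, which also provides the entrapment you want.

1. Cast replicate plugs, and hold an equal amount of free enzyme for the same time at the same temperature.
2. Wash the plugs, recording the volume and activity of each wash.
3. Gently disperse some plugs, and check that the measured rate is proportional to the amount assayed.
4. Divide the total activity of each dispersed plug by that of the free control to obtain recovery. The washes should account for most of the remainder.

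Report the intact rate separately as a measure of sensor performance. If it is too slow, cast thinner layers.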